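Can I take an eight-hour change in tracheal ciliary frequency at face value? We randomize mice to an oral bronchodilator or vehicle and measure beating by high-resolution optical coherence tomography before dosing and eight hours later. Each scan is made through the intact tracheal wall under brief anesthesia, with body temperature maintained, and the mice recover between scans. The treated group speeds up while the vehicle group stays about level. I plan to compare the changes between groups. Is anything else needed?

Your planned comparison is right. Average the readings within each mouse at each time, subtract baseline from the eight-hour value, and compare those changes between drug and vehicle. Report the difference with a confidence interval, counting mice as the replicates.

An eight-hour rise would deserve more suspicion if the trachea had spent the day in a dish. Excised tissue depends on its bath for potassium and glucose. It slows when glucose is missing, while in warm 150 mM NaCl, 4.15 mM KCl and 10 mM glucose it keeps beating and gains roughly a third in frequency over twelve hours. That gain is easy to mistake for stimulation.

Your tracheas stay inside living mice, with their blood supply intact. There is no holding solution to optimize and no bath drift to subtract, so don't borrow a correction from explant work. Your vehicle group already accounts for handling, anesthesia and time of day.

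Go ahead and interpret the difference as the treatment's effect on beat frequency. A claim about mucus clearance would need a transport measurement as well.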